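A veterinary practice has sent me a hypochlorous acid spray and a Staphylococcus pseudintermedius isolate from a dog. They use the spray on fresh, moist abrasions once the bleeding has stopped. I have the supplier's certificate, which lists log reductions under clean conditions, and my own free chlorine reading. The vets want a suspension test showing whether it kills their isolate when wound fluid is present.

I should suspend the isolate in 20 g/L peptone broth, mix it equally with 3 g/L albumin and, after two minutes, add spray to 80% of the total. The resulting 2 g/L peptone and 0.3 g/L albumin should approximate acute exudate at the same dilution, whose protein fragments probably consume much of the chlorine.

Low albumin alone would flatter the spray, and matching total protein with albumin and red cells could undersell it. I cannot assume a recipe meant for human fluid suits dogs, so I will seek canine exudate and compare at an exposure that kills only partially.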